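Can better measurement recover a signal that preparation has removed? In muscle set in Technovit 9100 resin, X-ray peaks from the filament lattice shift, and adjusted fitting finds them. Collagen peaks can vanish altogether, by an unknown mechanism, and no fitting restores them. Such losses have to be prevented at the bench.

**Exercise**

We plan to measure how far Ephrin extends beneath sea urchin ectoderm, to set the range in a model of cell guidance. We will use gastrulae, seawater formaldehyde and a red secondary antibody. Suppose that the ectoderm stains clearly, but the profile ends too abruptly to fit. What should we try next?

**Solution**

A distance in life is being read from a single treated preparation, and treatment can strip away part of a pattern while leaving the rest. The cell bodies persist, like the muscle peaks. Most Ephrin signal, however, lies on basal threads called cytonemes, which seawater formaldehyde loses. More laser power cannot retrieve them, and the model's range would fall short by up to 15 µm.

Change the fixative. Although plain formalin suits collagen, ordinary buffered formaldehyde fails here, as does methanol. Twenty minutes in cytoskeleton-stabilizing PEM fixative keeps the threads. Try 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8, adding at least 20 volumes to drained embryos. Then extend each profile at least 15 µm into the blastocoel.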